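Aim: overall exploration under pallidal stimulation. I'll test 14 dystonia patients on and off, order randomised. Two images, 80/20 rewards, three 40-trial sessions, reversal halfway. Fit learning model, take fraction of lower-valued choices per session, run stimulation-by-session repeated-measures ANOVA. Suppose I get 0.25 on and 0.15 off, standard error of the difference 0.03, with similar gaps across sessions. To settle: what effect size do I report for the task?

Counting lower-valued choices as exploration assumes that the learning model tracks the participant's values and that each response is intended. Both assumptions come from work with healthy volunteers, and patients with dystonia might learn differently or make motor slips. To explain the gap, these errors would have to add about 12 choices per 120 trials specifically on stimulation. That is unlikely for slips in a two-option task, particularly as stimulation generally improves movement. Misestimated values would matter most just after the reversal, in session two, so similar gaps across sessions argue against that explanation. The measure still cannot distinguish deliberate information seeking from more random choice, but overall exploration conventionally includes both.

The paired comparison also assumes that one condition does not carry over into the next. Randomised order deals with practice on average, while lingering stimulation effects would most likely shrink the gap. The estimate therefore applies to the off interval used.

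With equal-length sessions and similar gaps, the stimulation main effect is the appropriate summary. Report an increase of 0.10, or 10 percentage points, in lower-valued choices, from 0.15 off to 0.25 on. The 95% confidence interval is 0.10 ± 2.16 × 0.03, or about 0.035 to 0.165. This corresponds to t(13) = 3.33, F(1,13) = 11.1 and p ≈ 0.005. If a standardised size is needed, the paired Cohen's dz is about 0.89 and partial eta squared is about 0.46.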